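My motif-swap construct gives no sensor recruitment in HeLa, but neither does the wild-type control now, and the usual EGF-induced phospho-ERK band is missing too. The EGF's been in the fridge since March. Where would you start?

I'd start with fresh EGF. Losing both wild-type recruitment and phospho-ERK points to failed stimulation, and EGF in solution is only dependable for a few weeks in the fridge, especially if dilute or without carrier. Your motif swap hasn't had a fair test yet.

Borrow a working aliquot or reconstitute a new vial. Serum-starve the cells for four hours to overnight, then compare no treatment, old EGF and fresh EGF at 100 ng/mL for five minutes. Add a fourth well with 100 nM PMA for 15 minutes, which activates ERK without needing the receptor. Lyse on ice with phosphatase inhibitors and blot for phospho-ERK and total ERK.

If fresh EGF works and the old doesn't, you're done. If only PMA works, suspect the cells' receptor response, so thaw an early passage and test for mycoplasma. If nothing works but total ERK is there, replace the phospho-antibody and inhibitors, and run a known positive lysate. That would only explain the blot, though, so image the wild-type sensor with fresh EGF the same day.

Once the control recruits again, repeat the swap beside it, comparing cells of similar brightness. Store the new EGF at about 100 µg/mL with 0.1% BSA, in single-use aliquots at minus 20 or minus 80 °C.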